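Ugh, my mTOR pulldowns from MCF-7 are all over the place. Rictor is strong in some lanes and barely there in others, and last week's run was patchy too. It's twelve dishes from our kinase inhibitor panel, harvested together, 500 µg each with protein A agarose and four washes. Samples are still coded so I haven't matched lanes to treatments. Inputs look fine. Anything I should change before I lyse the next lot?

My best bet is uneven recovery, from losing agarose during the washes or from mTORC2 coming apart in the lysis buffer. But decode the samples before changing anything, since some of those inhibitors may really alter the complex. Quantify the bands while you're still blind, then see whether the same treatments were weak last week.

The quickest technical check is to reprobe the IP lanes for mTOR.

1. If mTOR rises and falls with Rictor, suspect bead loss or uneven dispensing, especially if the heavy chain varies too. Resuspend the slurry before every aliquot, use a cut tip, and leave about 30 µl above the pellet at each wash. Remove the last wash with a gel loading tip. Magnetic beads make this easier, and protein G is better if your antibody is mouse IgG1 or goat.

2. If mTOR is even and Rictor varies regardless of treatment, suspect dissociation. Triton and NP-40 strip Rictor from mTOR while leaving inputs looking normal. Lyse and wash in 0.3% CHAPS, 40 mM HEPES pH 7.5, 120 mM NaCl and 1 mM EDTA, with protease and phosphatase inhibitors. Use fresh lysate, skip sonication, and keep wash times equal.

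3. If mTOR is even and the same compounds lower Rictor in both runs, it may be biology. Repeat those in triplicate against vehicle, and blot inputs for Akt phospho-Ser473, bearing in mind that it can fall without disassembly, as with ATP-competitive mTOR inhibitors. Check any rapalog lanes in particular. Prolonged treatment can reduce mTORC2 assembly and, depending on cells and buffer, even two hours may lower Rictor recovery with phospho-Ser473 intact, since an IP only sees complexes that survive lysis.

Also look at the Ponceau stain if weak lanes sit next to each other, because proteins this large often transfer unevenly.

Before committing the next twelve dishes, split one untreated lysate into four identical IPs plus an IgG control. If Rictor divided by recovered mTOR agrees within about 20%, go ahead. If it stays patchy in CHAPS, try crosslinking the cells with about 1 mM DSP in PBS for 30 minutes, quenching with Tris before lysis.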